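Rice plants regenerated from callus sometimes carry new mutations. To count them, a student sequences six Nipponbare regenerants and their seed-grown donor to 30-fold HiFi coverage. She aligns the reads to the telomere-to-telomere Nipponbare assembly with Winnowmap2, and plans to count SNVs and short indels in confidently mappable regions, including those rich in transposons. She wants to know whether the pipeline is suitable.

A read can be placed correctly only if the reference contains the sequence it came from.

**1. When does this undermine a confident-region mask?**

It does so when a repetitive sample carries much sequence that the reference lacks. Those reads pile onto similar repeats inside the mask, often with top mapping scores, and generate clusters of false SNVs. For such plants, minimap2 tends to give better F1 than Winnowmap2. The cause can be tested by simulating reads from the sample's assembly and seeing whether precision recovers when only reads from one-to-one regions are used.

**2. Is this student in that position?**

She is not. Her plants are Nipponbare, and so is her complete reference. Tissue culture may mobilize a few transposons, but it does not supply the extensive unfamiliar sequence of a distant variety. She has no reason to change aligners or run that simulation.

**3. How should she proceed?**

She should run GATK HaplotypeCaller as diploid on her existing alignments, discard calls with quality by depth below 2 (below 5 for single-base indels), subtract the donor's variants, and count what remains.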